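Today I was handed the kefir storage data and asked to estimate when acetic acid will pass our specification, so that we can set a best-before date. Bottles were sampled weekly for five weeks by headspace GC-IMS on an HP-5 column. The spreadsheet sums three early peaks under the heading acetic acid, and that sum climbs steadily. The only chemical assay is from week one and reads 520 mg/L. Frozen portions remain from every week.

Before fitting anything, I need to know what is climbing. Yeasts can keep making ethyl acetate during storage, and on a 5%-phenyl phase that ester can occupy two of the acid's positions, with diacetyl on the third. Meanwhile, IMS may show nothing for the acid even near 700 mg/L. Scaling the sum to one assay could give me a date based on aroma compounds.

This doesn't happen in every lab, and the evidence is limited, so I'll test our instrument with separate vials of acetic acid, ethyl acetate, diacetyl and ethanol. The deciding check comes next. I'll assay the frozen portions, then spike week-one kefir to at least the highest acid level found, keeping its pH matched. If the peaks don't grow, I'll fit the date to the assay values and provisionally rename only the peaks that match our ester or diacetyl.

If they grow, I still need to exclude shared signal. For overlapping diacetyl I'll try a drift tube near 120 °C, if ours allows it, or a polar column. Then I'll recheck the standards and an ethanol-rich bottle, looking at ethyl acetate separately.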